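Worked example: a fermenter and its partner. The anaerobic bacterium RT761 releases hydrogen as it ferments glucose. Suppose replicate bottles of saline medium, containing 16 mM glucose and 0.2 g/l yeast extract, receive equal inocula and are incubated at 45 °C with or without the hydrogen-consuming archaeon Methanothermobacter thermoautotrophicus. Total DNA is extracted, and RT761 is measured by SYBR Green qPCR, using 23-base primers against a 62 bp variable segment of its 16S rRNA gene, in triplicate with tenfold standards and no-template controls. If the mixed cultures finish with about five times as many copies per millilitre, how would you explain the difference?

Your fermenter has to dispose of electrons as hydrogen, which becomes harder as the gas accumulates in a sealed bottle. A methanogen keeps the hydrogen pressure low, allowing fermentation to continue and favouring acetate production with its extra ATP.

Before accepting that, consider what the assay assumes. Counting by qPCR works best on easily lysed bacteria with a steady number of genomes per cell. An unusual organism might extract poorly, but you are comparing it with itself in the same medium, so that bias should largely cancel. Growth state can shift genome content, perhaps by up to roughly twofold, but a fivefold shift at the end of incubation is unlikely.

The mixed bottles also contain archaeal DNA, and SYBR Green reports any product. However, that DNA would have to supply four fifths of the signal. Two 23-base primers against a variable bacterial region are very unlikely to amplify an archaeal gene so well.

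I would explain the difference as better growth of RT761 because its partner relieves hydrogen inhibition through interspecies hydrogen transfer. The fivefold figure is an approximate measure of the gain in cells. You should expect methane, less hydrogen and more glucose consumed in the mixed bottles.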